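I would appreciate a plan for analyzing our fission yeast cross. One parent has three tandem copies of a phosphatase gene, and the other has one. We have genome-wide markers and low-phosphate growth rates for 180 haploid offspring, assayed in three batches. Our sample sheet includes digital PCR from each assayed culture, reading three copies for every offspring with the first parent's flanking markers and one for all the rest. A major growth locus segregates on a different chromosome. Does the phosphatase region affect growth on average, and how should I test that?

An ordinary linkage scan will answer this. Markers become misleading at a tandem array when offspring gain or lose copies while keeping the parental flanks. Your digital PCR shows that every assayed culture has the count expected from its haplotype. The marker therefore captures the full dosage difference, and a regression on copies would simply repeat the marker test.

1. Check the genotypes for missing data, duplicate samples and distorted segregation. Inspect the growth curves, and average technical replicates to obtain one value per offspring.

2. Scan the genome using a haploid model, with assay batch as a covariate. Set a 5% genome-wide threshold from 1,000 permutations, shuffling phenotypes within batches.

3. Add the major-locus genotype as a covariate and scan again. Accounting for its contribution makes smaller effects easier to see. Recalculate the threshold, now shuffling within each combination of batch and major-locus genotype.

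4. At the marker nearest the phosphatase gene, fit growth = intercept + batch + major-locus genotype + phosphatase haplotype. Report the haplotype effect with its 95% confidence interval, whether or not it reaches the scan threshold. This estimates the average difference between offspring with the three-copy region and those with the one-copy region.

5. Compare that interval with the smallest growth difference you would care about, chosen before you see the estimate. If the interval excludes an effect that large in either direction, you can conclude that the region has little average effect in this medium. If it includes both zero and a meaningful effect, the result is inconclusive, and you need more offspring or more precise growth measurements.

6. If there is a peak, report its support interval and review the genes inside it. As with any mapped locus, the phosphatase is a candidate alongside its linked neighbors. Comparing otherwise identical strains with one and three copies would establish whether it is the cause.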